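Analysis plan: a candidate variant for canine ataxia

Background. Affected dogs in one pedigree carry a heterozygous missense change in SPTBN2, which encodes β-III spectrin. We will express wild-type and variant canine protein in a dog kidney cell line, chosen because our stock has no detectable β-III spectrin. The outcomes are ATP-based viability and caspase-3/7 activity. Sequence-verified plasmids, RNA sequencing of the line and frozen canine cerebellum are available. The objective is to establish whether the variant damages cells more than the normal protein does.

Design rationale. Kidney epithelial cells ordinarily make β-II spectrin, a close paralog with overlapping functions. Adding normal β-III to that pool could itself cause death, leaving a harmful variant indistinguishable from its control even at matched expression. Paralog depletion will therefore be part of the first experiment.

Procedure.

1. We will check β-spectrin expression in the RNA data and blot the line alongside cerebellum. Paralogs abundant in the line will be targeted. If none is appreciably expressed, knockdown will be omitted.
2. A pilot will find an siRNA dose that depletes the paralog while leaving empty-vector cells healthy, since they will lack both spectrins.
3. Control and paralog siRNA will each be crossed with vector, wild type and variant.
4. Plasmids will be added 24 hours after siRNA and left overnight. Both outcomes will be read after another 24 hours.
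5. Parallel wells will be blotted at harvest for depletion and equal construct expression. A second siRNA will test specificity.

Primary analysis. Each value will be divided by the vector value for the same siRNA and experiment. With independent experiments as replicates, we will test the construct-by-siRNA interaction:

(variant − wild type) under knockdown − (variant − wild type) under control siRNA.

Decision rules. Toxicity that persists only with the variant after depletion will support a toxic gain of function, as a merely inactive spectrin should behave like vector. Persistent toxicity from both constructs will prompt a knockdown check and expression titration. Equal toxicity under control siRNA will not be reported as evidence that the allele is harmless.

Limitations. Paralog masking has little direct evidence and an unsettled mechanism, so it is only a possibility for spectrins. Confirmation will require cells from affected dogs, corrected controls and a test of rescue by lowering the variant.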